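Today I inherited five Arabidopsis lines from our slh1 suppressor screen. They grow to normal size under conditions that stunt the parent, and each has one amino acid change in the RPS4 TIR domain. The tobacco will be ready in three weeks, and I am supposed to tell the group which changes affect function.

Coexpressing full-length mutants with RRS1-SLH1 won't settle this, because the overexpressed pair can kill tissue despite a damaged TIR domain. Alongside that test, I'll express each change in RPS4 residues 1–250 alone, scoring around day three against the autoactive wild-type fragment and GFP. I'll blot both formats before collapse.

Reproducibly weaker death in either format, with normal protein levels, means impaired. An allele that fails only as a fragment therefore stays on my list, though I'll need crosses to learn whether that defect explains the healthy plant.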